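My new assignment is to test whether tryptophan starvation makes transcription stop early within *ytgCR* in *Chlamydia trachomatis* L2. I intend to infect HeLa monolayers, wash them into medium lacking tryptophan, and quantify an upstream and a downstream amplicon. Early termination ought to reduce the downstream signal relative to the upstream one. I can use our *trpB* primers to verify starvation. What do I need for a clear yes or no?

The hard part is getting a no that I can believe. Withdrawal really does starve these bacteria, enough to induce *trpRBA* and, when begun at infection, persistence. Yet it doesn't pull down the *ytgCR* 3′:5′ ratio, while both interferon-gamma and indolmycin do. I could get excellent *trpB* induction and overlook the very response I'm testing.

So I need three arms: fed, withdrawn, and withdrawn with 120 µM indolmycin to block tRNA charging directly. I'll treat all of them from 8 to 28 hours after infection in the same batch of HeLa cells, so that timing and host can't explain a difference.

My amplicons should sit on opposite sides of the run of three tryptophan codons. I'll divide downstream by upstream abundance, normalize to the fed arm, and assay *trpB* in the same cDNA. My unaffected control will be *ctl0174*, since this regimen polarizes *ompA* too.

Flat ratios everywhere will send me back to troubleshooting. If plain withdrawal also lowers the ratio here, I can simplify later. For the first run, I'm ordering indolmycin.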